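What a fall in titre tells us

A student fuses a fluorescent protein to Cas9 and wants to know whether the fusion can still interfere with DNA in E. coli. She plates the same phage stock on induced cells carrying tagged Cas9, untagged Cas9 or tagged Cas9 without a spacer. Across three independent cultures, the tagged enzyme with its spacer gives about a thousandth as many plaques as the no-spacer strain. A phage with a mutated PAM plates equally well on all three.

If N phage particles are plated and each forms a plaque with probability p, the expected count is Np. Dividing by the no-spacer count cancels N, leaving the relative probability of plaque formation.

Weak defence can leave this ratio near one, presumably because repeated infections still build plaques. Such a result would require transforming pre-induced cells with target, escape and empty plasmids. Her ratio is about 0.001, however, and returns to one when the PAM is mutated. Masking could conceal activity but could not create this specific reduction. The plaque counts therefore establish that the fusion interferes.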